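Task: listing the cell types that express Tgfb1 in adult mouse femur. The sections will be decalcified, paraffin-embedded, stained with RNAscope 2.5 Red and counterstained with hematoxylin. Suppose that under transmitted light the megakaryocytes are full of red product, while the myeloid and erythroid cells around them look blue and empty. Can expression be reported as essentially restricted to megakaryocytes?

**Problem.** In this preparation, brightfield shows strong expressers well but leaves signal in their neighbors hard to see. The red product also fluoresces, and viewed that way the same slide shows signal in most marrow cells.

**Fix.** No restaining is needed.

1. Photograph each field in brightfield, then through a TRITC/Cy3 filter on a widefield fluorescence microscope. Expose for weak dots, adding a shorter exposure if megakaryocytes saturate.
2. Image a matched dapB negative-probe section at identical settings, since some fluorescence could be background.
3. Distrust signal that is diffuse or also appears in the green channel. Bone and red blood cells autofluoresce.
4. For counts, try overlaying the images, outlining cells in brightfield and counting fluorescent dots. Choose a threshold that, for example, fewer than 1% of dapB cells pass.
5. Record "not detected" only for cells below that threshold, and only when a positive-control probe confirms preserved RNA.

**Reporting.** Describe megakaryocytes as strong expressers, and build the list of expressing cell types from the fluorescence images, giving signal strength separately from percent positive.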